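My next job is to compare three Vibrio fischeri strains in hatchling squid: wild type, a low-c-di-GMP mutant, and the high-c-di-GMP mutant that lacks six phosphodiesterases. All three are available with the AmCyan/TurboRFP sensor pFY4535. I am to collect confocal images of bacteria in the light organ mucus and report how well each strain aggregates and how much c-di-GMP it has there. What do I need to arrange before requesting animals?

The usual approach would be to take size and signal from the same images, but that would make me call the high strain a poor aggregator. With pFY4535 it appears in squid as small, diffuse groups, whereas with ordinary GFP it builds larger aggregates than the low strain. A culture check would give me no warning, because the sensor works there.

So I need a second set of hatchlings, inoculated with each strain carrying only constitutive GFP on pVSV102. I will match the dose to the sensor set and image both at 3 hours. Areas and counts will come from the GFP animals, and any animal without aggregates goes in as a zero.

The sensor does separate the low strain from wild type in squid. Where its aggregates match the GFP ones, I can outline them in AmCyan, subtract each channel's background, and divide TurboRFP by AmCyan.

The high strain's scattered cells may not represent its normal aggregates. I will request both sets of animals and report that strain's GFP morphology with no host c-di-GMP value.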